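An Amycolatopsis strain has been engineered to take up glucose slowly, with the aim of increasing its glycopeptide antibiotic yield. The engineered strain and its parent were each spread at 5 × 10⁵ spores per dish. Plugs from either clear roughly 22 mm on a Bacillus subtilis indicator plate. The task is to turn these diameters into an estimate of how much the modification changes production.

First repeat the comparison at about 10³ spores per dish. The reason follows from how a zone arises.

With N spores on agar of volume V and nutrient concentration S, each spore has SV/N available. Raising N a hundredfold cuts that share a hundredfold, which probably brings starvation, and hence antibiotic production, forward.

As a simple model, let the parent produce concentration B and the modified strain B + E. Since diameter follows approximately d = a + b·log₁₀(C), subtraction gives

Δd = b·log₁₀(1 + E/B).

Crowding raises B, so Δd shrinks towards zero even if E persists. Dense plates can therefore give matching zones while LC-MS still distinguishes the strains.

To keep B small, hold V constant, plate 10³, 10⁴ and 10⁵ spores, and choose a density with dependable growth and little parental activity. Obtain b from diluted extract, calculate the ratio as 10^(Δd/b) assuming similar active compounds, and compare dry biomass.

Experimental support is slight and laboratories disagree, so verify that your parent's zones actually widen with N.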